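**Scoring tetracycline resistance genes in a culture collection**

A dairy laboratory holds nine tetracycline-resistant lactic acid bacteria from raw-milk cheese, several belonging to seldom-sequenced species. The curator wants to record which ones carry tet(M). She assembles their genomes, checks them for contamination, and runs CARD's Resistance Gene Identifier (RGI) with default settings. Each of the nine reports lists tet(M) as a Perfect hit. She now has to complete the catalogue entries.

The curator should enter all nine isolates as carriers, using the reports she already has.

Default RGI output needs more care when it is used to claim that a gene is absent. The program normally shows only Perfect and Strict hits, and the bitscore cutoff for Strict can be so tight that an intact gene with a few substitutions falls into the hidden Loose category. Species poorly represented in CARD deserve particular attention. A blank report would therefore call for including Loose hits, judging their identity and coverage, and checking with a second tool.

In this collection, however, every isolate has a Perfect hit, meaning that its predicted protein matches the reference exactly over the full length. No isolate remains in which a hidden variant could change the answer, and displaying weaker matches cannot raise a count of nine out of nine.

Each entry should give the gene, its contig coordinates, the hit category, and the RGI and CARD versions. The measured tetracycline susceptibility belongs in its own field.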